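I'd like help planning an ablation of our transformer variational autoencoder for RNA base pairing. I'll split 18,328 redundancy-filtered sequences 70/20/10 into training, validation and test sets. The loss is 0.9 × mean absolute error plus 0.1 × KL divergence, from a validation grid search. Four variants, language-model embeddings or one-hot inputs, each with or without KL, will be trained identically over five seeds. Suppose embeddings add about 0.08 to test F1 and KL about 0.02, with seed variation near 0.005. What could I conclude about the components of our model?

Let's follow a sequence through to its F1 score. It first survives redundancy filtering and lands in one split, leaving about 1,830 sequences for testing. Close copies are gone, but relatives with the same fold can remain in training, and the language model may have seen related sequences. Embeddings could therefore help partly by recognizing families. That could matter considerably for unseen families, but all four variants face the same split, so it does not undo the comparison on this dataset.

Next, we encode the sequence and pass it through the latent layer. Without KL, nothing pulls that distribution toward the prior, and its variance can shrink toward a deterministic code. That is part of the effect we want to measure. The loss weights were tuned with KL present, so could we be handicapping the other variants? Removing KL leaves 0.9 times the reconstruction error, a small rescaling that is unlikely to cost 0.02, especially with an adaptive optimizer.

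Finally, we decode pairing scores and turn them into predicted pairs, using the same rule throughout. The test set played no part in tuning. With seed variation of 0.005, a difference between five-seed means has a standard error of roughly 0.003, well below both gains.

We can conclude that both components improve held-out prediction for this model and data distribution, with embeddings contributing about four times as much as KL at the chosen weight. If the KL gain is similar with both inputs, we can also call the effects approximately additive. Claims about new RNA families would need a family-held-out test.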